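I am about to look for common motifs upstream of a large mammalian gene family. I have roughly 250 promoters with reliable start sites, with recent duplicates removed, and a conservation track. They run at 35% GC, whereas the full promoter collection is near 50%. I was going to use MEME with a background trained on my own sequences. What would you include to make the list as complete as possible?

Above all, add a second run whose background comes from the full promoter collection. Your planned model treats AT-rich words as commonplace. A real homeodomain motif with modest enrichment may then score below the chance patterns that a large search turns up, and nothing in the output will warn you.

Keep your original run too, because generic backgrounds have their own blind spots. Use the same settings for both, starting with 200 upstream bases and extending to 500. Take the union of their candidates and those from a word-counting program.

Some of that union may reflect composition alone, so scan for each motif and make three checks, with multiple-testing correction.

1. Shuffle the promoters 10,000 times, keeping dinucleotide counts, and record how often the site count matches or exceeds yours.
2. Compare proximal sites with those in the next equally long upstream window, using a one-sided binomial test against an even split.
3. Test for higher conservation inside sites than outside with a one-sided rank-sum test.

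Rank triple passes highest, and plot positions before discarding anything. Support for this approach is limited, so verify that it finds any motifs already established for your family.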